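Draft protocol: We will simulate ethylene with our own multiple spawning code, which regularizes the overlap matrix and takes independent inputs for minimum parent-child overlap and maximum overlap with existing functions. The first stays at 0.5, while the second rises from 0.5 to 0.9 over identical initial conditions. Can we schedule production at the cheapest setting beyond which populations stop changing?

Comments: Near-duplicate functions raise fears of a singular matrix, but your regularization is there to handle them. The scan resembles one in which a shared cutoff relaxes one test while stiffening another. In FMS90, omax sets both the required parent-child overlap and the permitted overlap after back-propagation, so 0.9 and 0.1 can each lose spawns and slow decay, and 0.4–0.6 is advised.

That conflict requires the limits to move together. Yours are independent, so raising the ceiling makes no extra demand on resemblance to the parent. Your scheduling rule is sound.

1. Run the scan as drafted.
2. Find where the populations level off.
3. Book production time using the cost at that setting.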